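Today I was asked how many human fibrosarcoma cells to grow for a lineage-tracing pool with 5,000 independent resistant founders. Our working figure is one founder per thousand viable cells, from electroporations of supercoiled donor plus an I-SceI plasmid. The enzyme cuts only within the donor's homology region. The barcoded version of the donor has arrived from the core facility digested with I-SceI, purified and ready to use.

The quick answer, five million viable cells, could leave me with only a third of the founders. Our figure describes circles cut inside cells, and donor cut beforehand tends to integrate less often here. I will budget about fifteen million viable cells, dividing by plating efficiency to get the number to plate, or request circular donor to deliver with I-SceI. Because this allowance has limited support, I will first pilot both forms at equal total DNA and divide 5,000 by the measured colonies per viable cell.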